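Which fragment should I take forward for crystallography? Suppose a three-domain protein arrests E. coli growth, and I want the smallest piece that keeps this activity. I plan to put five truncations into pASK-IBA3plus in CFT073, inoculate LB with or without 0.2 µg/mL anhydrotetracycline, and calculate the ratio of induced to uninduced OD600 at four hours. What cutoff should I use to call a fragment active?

No cutoff on that ratio will reliably identify your domain. With this host, medium and dose, induction at inoculation holds back even cells carrying empty pASK-IBA3plus. An inactive fragment could score as active, and you could spend months crystallizing the wrong piece. A plasmid-free control won't warn you, since those cells aren't significantly slowed.

Change the timing before you rank anything. Grow three independent cultures of each truncation, the full-length construct, the empty vector and the plasmid-free host without inducer. Split each at OD600 0.5, give one portion 0.2 µg/mL anhydrotetracycline, and follow both curves. Added then, the inducer doesn't measurably hinder the empty-vector strain, but a strong inhibitor still stops growth.

Check that your induced and uninduced empty-vector curves match, then compare every fragment with the empty vector induced at that same density. Weak residual activity may escape this short window, but you want a fragment that retains the arrest. Take forward the shortest one that reproducibly stops growth as the full-length protein does.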